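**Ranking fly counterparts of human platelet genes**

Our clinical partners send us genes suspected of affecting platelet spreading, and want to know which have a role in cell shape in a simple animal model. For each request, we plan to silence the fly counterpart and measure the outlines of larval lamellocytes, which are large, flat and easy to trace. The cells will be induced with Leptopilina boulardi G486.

1. Drive RNAi with Tep4-Gal4 (BDSC 76750) at 25°C, using at least two lines per gene. Despite its reputation as a progenitor driver, it knocks genes down effectively in lamellocytes.
2. Include luciferase RNAi as the baseline and frl RNAi as the positive control. Silencing frl, Rac2 or Cdc42 makes lamellocytes stellate. WAVE and Arp2/3 are tempting controls because their knockdown deforms plasmatocytes, but it leaves lamellocytes looking normal and would make a sound batch appear faulty.
3. After 48 hours, replace the parents with 5–8 female and 3–5 male wasps for two days to induce the cells.
4. Bleed wandering larvae with melanized injection sites, which mark wasp attack, into Schneider's medium with 10% FBS.
5. Spread for one hour at 25°C on 0.5 mg/ml concanavalin A, so that all genotypes are comparable.
6. Fix, then stain with anti-Atilla to identify lamellocytes and phalloidin to outline them.
7. Calculate 4π × area/perimeter² across three biological replicates. Accept batches in which frl scores below luciferase, and rank first the genes whose lines both change shape.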